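A hasty reader of brain scans would conclude that prefrontal activity rising with an option's value must encode value. But confidence rises too, and tracks the same activity. Omitting it fixes its contribution at zero, so value collects the credit.

Similarly, an evolutionary tree can fail its checks despite a correct mutation clock. If a misplaced root is held fixed, branch durations must stretch or shrink to accommodate it. In both cases, the symptom appears away from the faulty assumption.

**Exercise**

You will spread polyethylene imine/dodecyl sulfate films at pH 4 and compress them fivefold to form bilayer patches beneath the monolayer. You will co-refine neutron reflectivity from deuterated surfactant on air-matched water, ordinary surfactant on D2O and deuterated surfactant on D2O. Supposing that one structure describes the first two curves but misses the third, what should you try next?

**Solution**

Co-refinement imposes an equality without testing it, and the remaining parameters pay for any mistake. Common patch coverage is our fixed root. The polymer bound to the monolayer, like the value coefficient, absorbs the error. It may come out too sparse, offsetting patch polymer that the third film lacks.

In these films, coverage near 40% in two contrasts can be undetectable with deuterated surfactant on D2O. Deuteration may shift assembly, though that is unproven. Simulate the third curve with both the bilayer and its underlying polymer removed. Then refit, sharing chains, headgroups, bound polymer and extended-layer thicknesses, while the extended layers' volume fractions vary by contrast, including zero. Accept this if it clearly beats the fully shared fit, and report a zero as "no extended structures resolved".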